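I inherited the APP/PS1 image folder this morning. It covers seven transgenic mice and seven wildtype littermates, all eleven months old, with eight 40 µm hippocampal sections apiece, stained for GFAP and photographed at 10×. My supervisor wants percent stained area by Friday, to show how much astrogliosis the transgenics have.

What would that percentage tell me? GFAP builds up around plaques but may fade between them, so my transgenics could score below their littermates while being full of reactive clusters. I need to measure the clusters too.

I'll threshold all the calibrated 8-bit images identically, then run Analyze Particles on those very masks, keeping objects of at least 1400 µm² at any circularity, without watershed or hole filling. A few pilot images should tell me whether that drops most lone cells and spares the clusters. Then I'll freeze it.

For each mouse, summed positive area over summed region area, times 100, gives total coverage. Substituting retained area gives clustered coverage. Friday's figure gets both for the whole hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare, since layers can disagree. My tests must allow for litter and multiple comparisons.

I shouldn't count on a drop, because findings vary and most labs see a rise. I'll check overlays and nearby settings, and request an amyloid co-stain before attributing any clusters to plaques.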